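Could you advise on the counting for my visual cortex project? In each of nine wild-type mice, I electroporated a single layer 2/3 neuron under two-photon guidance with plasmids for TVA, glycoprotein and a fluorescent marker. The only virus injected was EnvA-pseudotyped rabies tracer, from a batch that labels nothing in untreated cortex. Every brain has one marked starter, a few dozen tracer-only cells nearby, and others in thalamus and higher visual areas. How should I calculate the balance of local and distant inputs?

Labelling like yours arises when tracer enters a TVA-bearing neuron and crosses to its presynaptic partners. When TVA comes from a Cre-dependent helper virus, leak in neighbouring cells also admits tracer directly, creating false local inputs that must be measured in no-Cre controls and subtracted. You delivered TVA to one neuron by electroporation, so its neighbours have no helper to leak. Go ahead and divide local tracer-only cells by distant ones for each mouse, without subtraction. Summarise across animals, and describe the result as a ratio of labelled inputs.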